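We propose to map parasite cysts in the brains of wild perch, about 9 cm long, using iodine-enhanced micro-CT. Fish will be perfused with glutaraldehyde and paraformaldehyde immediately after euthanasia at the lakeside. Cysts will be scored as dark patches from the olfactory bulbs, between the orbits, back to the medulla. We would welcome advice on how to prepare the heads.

Decay in transit could create misleading cavities, but perfusion at the lakeside answers that objection.

My concern is that darkness is your signal, and part of the search area is flanked by objects that will become extremely opaque. Dense objects strip the softer X-rays from a beam, and the reconstructed image typically shows dark bands between them and streaks around them.

Here those objects are the lenses, which absorb iodine avidly. Their streaks could imitate cysts or conceal real ones, so you might report a preference for particular brain regions that the parasite does not have. The size of the grey-value error is unmeasured.

Please specify that both lenses will be removed before staining, to prevent their hardening the beam. With the head moist, nick the junction of cornea and sclera, cut the suspensory ligament and lens muscle, and ease each lens out. Retain the eye cups so that the optic nerves and brain are undisturbed. The skull can stay shut, since stain enters through the skin, nostrils, mouth and cut neck. Begin with four days in 50 mL of stirred 1% iodine and 2% potassium iodide, replaced daily, and confirm the duration with pilot scans.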